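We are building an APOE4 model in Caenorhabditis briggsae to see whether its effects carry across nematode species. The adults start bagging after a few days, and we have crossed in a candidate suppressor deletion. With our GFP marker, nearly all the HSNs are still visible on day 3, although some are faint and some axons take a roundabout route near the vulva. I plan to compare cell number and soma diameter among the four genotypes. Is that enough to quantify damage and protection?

Add the axon routes. A surviving neuron can be failing, and a suppressor can alter soma size independently, as ptl-1 deletion appears to in C. elegans. In that species, APOE4 axons become crooked during adulthood, so writing them off as miswiring throws away useful information. This comes from a single laboratory and needs checking in your species.

Put all imaging groups on FUdR from mid-to-late L4, confirming that it sterilizes them, so larvae cannot distort the cells. Learn the normal routes from your own controls. Then score about 80–100 coded animals per genotype when bagging rises, flagging extra right-angle turns, unusual diagonals and anterior hooks between soma and vulval muscles. Compare the abnormal fractions by chi-squared test, with traced length as backup.

Keep a second tally for blebs, beads and missing processes or cells, and seek apparently absent somas by differential interference contrast.

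Either score should order genotypes roughly as bagging does in untreated siblings. Finally, examine L4 and day 1 worms, since defects at L4 or misplaced somas would suggest a developmental origin.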